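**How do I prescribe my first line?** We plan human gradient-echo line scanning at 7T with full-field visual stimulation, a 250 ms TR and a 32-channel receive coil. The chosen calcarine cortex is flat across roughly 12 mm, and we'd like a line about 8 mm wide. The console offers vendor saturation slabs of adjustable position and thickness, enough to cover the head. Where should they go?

**Best answer:** You will be positioning boundaries that look sharp on screen but are physically gradual. The transition of a selective pulse scales roughly as thickness divided by time-bandwidth product, so anything broad has a broad fringe of incomplete suppression.

If you simply leave 8 mm between head-covering slabs, those fringes can carry the line past your 12 mm of flat cortex. With no phase encoding, the extra tissue enters your depth profile and dilutes differences between layers.

Choose the gap by measurement. Some systems deliver 7–9 mm with a +4 mm gap, and others only with slabs overlapping by several millimetres. Why labs differ is not established.

For thickness T and signed gap G, put the slab centres at ±(T + G)/2. Turn phase encoding on, keep your functional timing, and acquire an unsaturated reference. Begin at your intended positive gap or slightly above, say +8 mm, and work downwards. Pass zero only while the centre keeps enough signal, because the slabs eat into the line too.

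At each setting, average about ten cross-line profiles and record the full width at half maximum, centre signal and fraction of signal outside your intended 8 mm. Reaching 4 mm would call for sharp, thin inner bands with thick outer ones, but the 6–9 mm available from standard slabs suits your target. Keep the narrowest setting with adequate temporal SNR, and report its measured width.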